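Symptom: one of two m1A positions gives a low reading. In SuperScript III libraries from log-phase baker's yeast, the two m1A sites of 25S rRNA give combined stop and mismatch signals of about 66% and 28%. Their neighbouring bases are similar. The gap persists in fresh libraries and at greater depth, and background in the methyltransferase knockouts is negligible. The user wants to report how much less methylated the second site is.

Explanation: The second site may not be less methylated at all. Signal equals occupancy times detection probability, and similar neighbours do not guarantee similar detection. Wherever the enzyme passes m1A and inserts T, the modification goes uncounted. This can hide more than half of a site's methylation, and it repeats in every library.

Action:

1. Check that signal was calculated as s = a + (1 − a)m, where a is the arrest fraction at the 3′ neighbour and m is the mismatch fraction at the site.

2. Report 66–100% and 28–100%, unranked, assuming equal recovery of stopped and read-through cDNAs.

3. Measure purified 25S rRNA from the sequenced preparation and each single knockout by nucleoside LC-MS with an isotope-labelled internal standard. Multiply m1A/A by adenosines per molecule. Each knockout reveals the remaining site, and the two should total the wild-type value within about 10%.

4. Compare these occupancies.

Caution: Calibration with short matching oligonucleotides may fail on native rRNA. Unequal detection has been little studied, so check for it by dividing each signal by its measured occupancy.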